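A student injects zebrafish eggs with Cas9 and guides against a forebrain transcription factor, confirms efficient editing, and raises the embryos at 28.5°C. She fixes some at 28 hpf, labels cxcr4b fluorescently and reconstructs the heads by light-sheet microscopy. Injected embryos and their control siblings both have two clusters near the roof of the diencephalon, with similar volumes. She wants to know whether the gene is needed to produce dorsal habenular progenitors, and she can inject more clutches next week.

**1. Her first step should be to repeat the stain at about 36 hpf. Why does this matter most?**

By then, normal habenulae express cxcr4b strongly enough for a loss to be seen. At 28 hpf they have at most a few positive cells on the left, and the paired clusters are mainly projection neurons of the pineal. An embryo with no habenular progenitors can keep both clusters, however precisely their volumes are measured. So far she can report only preserved epithalamic expression, probably pineal, with progenitor formation undetermined.

**2. How should she collect and score the new embryos?**

She should match the groups by developmental stage and combine the probe with HuC/D immunostaining and a nuclear label. In dorsal optical slices, she should trace the pineal first and then score the habenula on either side separately. Anatomy must decide the boundaries, because both structures contain HuC/D-positive neurons. Absence counts only if essentially every control has habenular signal, which also checks a timing based on limited evidence.

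She should then stain siblings for brn3a at 48 hpf to detect post-mitotic habenular neurons, excluding the adjacent tectum. If signal is merely reduced, the nuclei will show whether the territory is smaller or its cells are dimmer. She should examine pax6a, neurog1 and neurod4 inside that territory, since their widespread expression could mask a local gap.

**3. What could she conclude?**

Loss of both habenular markers would support an early progenitor defect. Surviving retinal cxcr4b, tectal brn3a and pineal HuC/D would argue against a failed stain or a general block to neurogenesis, although some genes affect the pineal too. Normal cxcr4b followed by reduced brn3a would point to a later defect. Distinguishing failed specification from delay or cell death takes more experiments, and the ventral habenula, which has separate progenitors, remains untested.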